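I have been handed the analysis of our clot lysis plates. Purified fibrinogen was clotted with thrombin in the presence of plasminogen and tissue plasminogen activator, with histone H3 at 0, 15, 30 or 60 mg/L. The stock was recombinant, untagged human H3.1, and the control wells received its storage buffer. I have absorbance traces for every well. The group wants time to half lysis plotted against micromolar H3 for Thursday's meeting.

The usual approach is to divide the mass concentration by the molecular mass of H3, and its flaw is that it assumes all the protein is H3. That assumption fails with the arginine-rich calf thymus fraction, type VIII-S. Core histones co-purify, so that powder can be mostly H4 and H2 variants. With such a stock, I would report mg/L of mixed core histones and withhold any H3 molarity until I had measured the lot by LC-MS/MS and checked it on a gel or blot.

These wells received recombinant H3.1, though. It was expressed on its own, so there were no thymus histones to come along with it. The ordinary conversion is right.

Dividing mg/L by 15.3 kDa gives me 0, 0.98, 1.96 and 3.92 µM. For each trace, I will find the time at which absorbance has fallen halfway from its peak to baseline. Then I will plot those times against concentration, compare them with the buffer control, and describe any dose response as an effect of H3.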